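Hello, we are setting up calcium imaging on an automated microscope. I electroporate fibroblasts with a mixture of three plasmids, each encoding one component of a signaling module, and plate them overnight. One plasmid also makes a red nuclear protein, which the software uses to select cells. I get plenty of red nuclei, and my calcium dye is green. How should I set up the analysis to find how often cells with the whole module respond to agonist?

Give all three plasmids distinct reporters outside your dye's channel, and score responses only in live, individual cells showing all three. Correct bleed-through with single-plasmid wells, and set each threshold using wells missing just that plasmid. Red alone would let incomplete cells pass as nonresponders, because mixed plasmids are often not expressed together. Even after lipofection, only about half of expressing cells may show all three, and after electroporation it may be a fifth or fewer. Evidence across cell types is thin, so count your own triple-positive fraction before deciding how many fields to image.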